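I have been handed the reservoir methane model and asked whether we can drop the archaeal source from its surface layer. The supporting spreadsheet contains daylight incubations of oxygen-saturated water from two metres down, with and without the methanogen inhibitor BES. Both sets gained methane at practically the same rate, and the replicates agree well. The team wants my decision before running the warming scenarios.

I should keep the archaeal term until we have independent evidence. BES can stimulate methane production in lit, oxygenated water, sometimes many-fold without detectable methanogen activity. Control minus BES therefore equals inhibited methanogenesis minus stimulated production. Those could cancel even if the inhibitor worked perfectly. Cancellation is only an inference, but our matching rates set no upper bound on methanogenesis.

I will request mcrA and methanogen 16S rRNA genes and transcripts from unamended bottles, at the start and end, on several dates. If they are absent at adequate detection limits, I can justify treating the source as minor.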